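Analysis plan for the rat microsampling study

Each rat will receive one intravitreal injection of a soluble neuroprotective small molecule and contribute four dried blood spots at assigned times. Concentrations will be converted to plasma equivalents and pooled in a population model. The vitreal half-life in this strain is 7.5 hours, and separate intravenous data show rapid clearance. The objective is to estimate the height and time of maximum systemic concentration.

We will simulate direct entry into blood alongside entry through a transit compartment, varying its exit rate threefold around the vitreal rate. Direct entry alone could place the maximum near 2 hours when a slow intermediate stage puts it at 10–24.

Because some drugs peak early, staggered collections will densely cover 0.5–24 hours and extend to 48. The transit rate will be estimated from the pooled concentrations, with vitreal and systemic rates held constant. Published support is mixed, so we will retain transit only if it better describes the rise, peak and tail.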